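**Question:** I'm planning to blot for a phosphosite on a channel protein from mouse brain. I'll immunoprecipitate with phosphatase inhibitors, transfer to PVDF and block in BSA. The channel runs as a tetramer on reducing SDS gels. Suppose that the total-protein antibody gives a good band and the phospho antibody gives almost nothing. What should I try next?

**Best answer:** Your protein would still be assembled when you probed it. Tight packing can tuck a chemical group away from whatever is meant to recognise it. Aggregated lipid-anchored proteins, for instance, partly fail to enter detergent until they're unfolded, probably because the clumps enclose the lipid. If your tetramer encloses its phosphosite, you'd underestimate phosphorylation, and perhaps discard a good antibody.

Oligomers that withstand SDS can hide phosphosites on a Western while remaining visible to other antibodies. The evidence comes from kinases, so test it for your channel by making monomers.

Save a normally prepared aliquot, and give the others extended incubation in reducing 2× SDS loading buffer (4% SDS, 200 mM DTT). Between 5 and 60 minutes at 95°C is a starting guess, but membrane proteins often aggregate when boiled, so include longer, cooler incubations. Pick the gentlest condition in which nearly all the tetramer reappears as monomer, then compare its phospho signal with the saved aliquot's.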